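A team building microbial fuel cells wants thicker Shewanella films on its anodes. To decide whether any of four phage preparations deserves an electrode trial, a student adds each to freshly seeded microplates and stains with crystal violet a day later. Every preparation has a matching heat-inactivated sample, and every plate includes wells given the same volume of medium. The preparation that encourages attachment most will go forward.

Each preparation has its own heated sample, and each of those might increase biofilm.

**How could that affect the choice?** Dividing by inflated readings hides stimulation and exaggerates removal, so the best candidate could rank last.

**What should determine the ranking?** Use 100 × (live − medium) / medium, with blank-corrected means from each experiment. Score every heated sample against medium as a separate treatment.

**Does heated stock always add biofilm?** No, the evidence across laboratories is mixed. Check whether each preparation's heated-to-medium ratio is near one.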